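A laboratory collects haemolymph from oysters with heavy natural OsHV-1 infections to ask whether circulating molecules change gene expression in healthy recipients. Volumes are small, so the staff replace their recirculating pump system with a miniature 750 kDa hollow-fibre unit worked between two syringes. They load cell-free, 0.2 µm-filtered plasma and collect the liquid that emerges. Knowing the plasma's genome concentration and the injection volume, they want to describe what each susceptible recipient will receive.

A membrane contains a range of pore sizes, so some liquid may travel through openings that admit virions even when the nominal pore excludes them. Let p be permeate concentration divided by feed concentration, with fractions restored to the starting volume. For feed concentration C and injection volume V, it follows that:

Dose = p × C × V

Log reduction = −log10(p)

The size argument assumes that p is zero. At 750 kDa it can be about 0.05, giving only 1.3 logs. If C × V is two million genomes, about 100,000 remain, and these can include infectious particles. Driving the flow by syringe does nothing to close that route.

Mortality also levels off as dose rises. When both doses lie on that plateau, permeate and plasma kill about equally, so percentage removal cannot establish clearance.

Therefore start at 500 kDa, measure p by qPCR, calculate the dose and compare survival after permeate, plasma and seawater injections. Refilter or lower the cutoff if infectivity remains. This starting point rests on sparse evidence from homogenate, so plasma needs its own check.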